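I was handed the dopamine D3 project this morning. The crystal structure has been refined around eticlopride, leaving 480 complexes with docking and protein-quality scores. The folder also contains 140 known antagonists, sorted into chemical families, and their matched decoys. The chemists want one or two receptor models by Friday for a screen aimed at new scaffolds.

What do I need from a model? It has to recognize other antagonists once eticlopride is deleted. Ligand RMSD won't reliably tell me that, and neither will the aspartate salt bridge. A flipped pose might leave room for another family, whereas a near-native one might favor eticlopride's relatives and lose to the crystal overall. So I won't filter on either.

I'll add the two normalized scores with equal weight and keep about 25 complexes. Each gets a fingerprint of hydrophobic, aromatic, ionic and hydrogen-bond contacts per residue. I'll cluster hierarchically on Jaccard distance, one minus the shared contacts divided by those in either complex, starting at 0.6. Every cluster sends its best scorer forward, singletons too.

Then I'll dock antagonists and decoys into those pockets and the crystal, taking the best of three runs, and compare early enrichment family by family. The case for odd poses rests on limited retrospective work, so I'll hide some antagonists now for a final check. If the crystal comes first, the chemists get the crystal.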